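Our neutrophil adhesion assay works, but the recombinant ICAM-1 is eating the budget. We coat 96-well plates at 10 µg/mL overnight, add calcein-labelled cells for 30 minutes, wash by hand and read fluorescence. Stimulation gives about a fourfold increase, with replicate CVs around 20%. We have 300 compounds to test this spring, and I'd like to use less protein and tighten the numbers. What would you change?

I'd titrate the ICAM-1 down and standardise the wash, which is probably your main source of scatter. Run one plate at 0, 1, 2.5, 5 and 10 µg/mL, with and without stimulation, and take the lowest concentration that preserves your window. Often 2.5 to 5 is enough. Coating high-binding half-area plates with 25 µL saves more. If yours is an Fc fusion, protein A capture can stretch it further, but check for Fc receptor binding.

Read fluorescence before and after washing, and express adhesion as a fraction of input to correct for dispensing differences. Wash with an electronic multichannel on its slowest setting, using warm buffer containing calcium and magnesium. If CVs stay above 15%, try filling the wells, sealing and spinning the plate inverted at about 50 g for five minutes.

Resuspend cells frequently, use them within four hours of isolation, and stimulate at about the EC80 so that inhibitors show up. Include unstimulated, stimulated and CD18-blocked controls on every plate, with matched DMSO, and normalise within plates to handle donor variation.

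Your current numbers imply a Z′ near zero, whereas 10% CVs would give about 0.5, so check a control plate first. Then screen at one concentration in duplicate, roughly eight plates, and confirm hits with a second donor and a viability check.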